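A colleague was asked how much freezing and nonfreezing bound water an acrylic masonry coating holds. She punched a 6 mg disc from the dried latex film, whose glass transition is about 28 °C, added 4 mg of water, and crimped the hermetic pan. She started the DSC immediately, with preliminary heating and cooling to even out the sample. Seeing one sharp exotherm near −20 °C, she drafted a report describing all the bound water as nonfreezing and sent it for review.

The conclusion should wait for a repeat on film that has spent a week in water. A disc wetted in the pan probably cannot hydrate fully during a few temperature cycles. The freezing bound peak can then be absent, and total bound water can be low by roughly a sixth to a half. Reanalyzing this trace cannot recover water that never entered the film, so the first step below matters most.

1. Weigh fresh dry discs with the same thickness and annealing history. Immerse them in excess deionized water for seven days. Room temperature is a sensible choice.
2. Follow uptake by weighing companion discs each day. Some formulations, particularly those with polyethylene glycol grafts, keep gaining beyond a week. If there is no plateau, report a fixed soak time.
3. Seal a soaked disc in a hermetic pan. Its loaded mass minus its dry mass is the total water.
4. Heat, cool and heat at 5 °C/min between −60 and 60 °C, and quantify the cooling scan that follows. On heating, free and freezing bound water melt together.
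5. Integrate the free-water peak near −20 °C and any signal between about −40 and −50 °C, including both parts if it is split.
6. Divide each heat by the crystallization enthalpy. State the value, because 334 J/g inflates total bound water relative to the roughly 290 J/g released at −20 °C.
7. Subtract free water from total water to get total bound water. Subtract freezing bound water from that to get nonfreezing water. Divide each by dry polymer mass.
8. Confirm that bound water roughly tracks the weighed uptake. If the cold peak is still missing, extend the soak before reporting zero.

Support for the seven-day period comes from a narrow range of acrylics. Any shorter soak or hot hold should be checked against week-soaked discs of this coating.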